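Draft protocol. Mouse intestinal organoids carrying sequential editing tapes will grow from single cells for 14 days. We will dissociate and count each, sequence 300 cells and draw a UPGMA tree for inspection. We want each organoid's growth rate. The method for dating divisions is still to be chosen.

Comments. It would be easy to adopt that tree unquestioned, but an imposed structure makes adjustable quantities cover for its flaws. In neutron reflection, forcing one structure on isotopically different films risks distorting a fitted layer to accommodate one sample.

Here the division dates would give way. In cultured cells, re-dating a fixed UPGMA topology with an editing model can more than double inferred growth, probably through misplaced cells. Similar exaggeration in organoids is only a suspicion, but the steps below avoid that risk and check the result.

1. Infer topology and times together, starting the clone 14 days before harvest.
2. Failing that, linearly rescale the UPGMA root height to 14 days.
3. Estimate the sampling fraction, since its counted value can bias growth.
4. Check net growth, r, by comparing exp(14r) with each count.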